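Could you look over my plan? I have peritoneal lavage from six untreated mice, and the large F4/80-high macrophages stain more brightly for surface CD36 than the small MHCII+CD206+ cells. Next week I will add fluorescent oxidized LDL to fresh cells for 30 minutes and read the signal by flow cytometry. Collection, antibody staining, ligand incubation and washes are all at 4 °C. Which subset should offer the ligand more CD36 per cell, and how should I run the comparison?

Expect the F4/80-high residents to offer more, and use your surface stain as planned.

Cold CD36 staining becomes misleading when it is used to predict fatty acid uptake by warm cells. Naive peritoneal MHCII+CD206+ macrophages are smaller and dimmer than residents, yet take up more BODIPY C16. Trafficking may explain this, because MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. For that question, CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides.

Your ligand incubation is at 4 °C, where membrane traffic is essentially stopped. The antibody and the ligand therefore meet the same surface pool.

1. Split each mouse's lavage into aliquots for CD36 staining, ligand binding and controls. Keep the CD36 antibody and the ligand in separate tubes, since they may compete.

2. Apply Fc block to the staining aliquot, then stain for viability, F4/80, MHCII, CD206 and CD36. Include a control lacking only the CD36 antibody.

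3. Incubate the binding aliquot with ligand for your 30 minutes, alongside a tube without ligand. Wash twice, then stain for viability and the same subset markers.

4. Keep the tubes chilled and acquire promptly, using the same gates for live single cells throughout.

5. Subtract each subset's own background from its median fluorescence, because large macrophages tend to be more autofluorescent.

6. Compare the two subsets as pairs within each mouse, first for CD36 and then for bound ligand.

7. To assign binding to CD36, include tubes pretreated with a blocking antibody or its isotype control, since other scavenger receptors also bind oxidized LDL.

If residents remain brighter after background subtraction, report that they have more CD36 available per cell under your binding conditions.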